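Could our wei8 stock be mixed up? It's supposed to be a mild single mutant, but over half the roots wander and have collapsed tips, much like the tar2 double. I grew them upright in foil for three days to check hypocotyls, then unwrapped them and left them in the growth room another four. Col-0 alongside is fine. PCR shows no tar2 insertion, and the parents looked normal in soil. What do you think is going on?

My best bet is that the stock is right. On upright plates, three dark days followed by four in continuous light can make wei8 alone lose gravitropism and its root meristem, much like the double. Meristems need local auxin synthesis, and this regime exposes the shortage, though why is unknown. How many roots collapse in your room needs checking.

- Sow this stock, an independently verified wei8 and Col-0 together on upright plates, comparing seven days of light with your foil regime. Strong defects in both wei8 stocks only after foil would implicate the regime. For mild growth, use flat plates lit throughout.
- Check whether the plates contained ACC or were tightly sealed, since ethylene exposes wei8 root defects. Use plain medium and micropore tape.
- A mix-up is less likely, as a tar2 heterozygote would give only about a quarter doubles. If only your stock misbehaves, genotype affected seedlings for wei8 and both tar2 alleles, then rederive it.

Rescue by roughly 10 nM IAA, even if partial, would support an auxin shortage.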